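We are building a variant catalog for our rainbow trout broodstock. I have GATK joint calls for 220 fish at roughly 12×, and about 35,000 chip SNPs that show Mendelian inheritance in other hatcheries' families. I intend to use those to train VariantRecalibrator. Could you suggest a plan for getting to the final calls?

Begin by finding out which chip SNPs your reads measure well. Trout retain extensive duplicated sequence, so even a correctly inherited marker may align ambiguously. Training on it rewards artifacts, and a high-sensitivity tranche relaxes its threshold to keep it, letting similar junk through across the genome.

Subset your raw VCF to the chip positions, then remove records showing QD < 2, FS > 60, MQ < 40 or SOR > 3. Use only what survives for training and for truth, and apply the resulting model to all your unfiltered SNPs.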